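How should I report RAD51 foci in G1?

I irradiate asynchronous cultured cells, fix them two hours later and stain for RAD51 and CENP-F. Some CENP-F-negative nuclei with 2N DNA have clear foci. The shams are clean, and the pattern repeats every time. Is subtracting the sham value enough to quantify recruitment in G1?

**Best answer:** You first need a parallel culture that cannot divide. Your markers give the phase at fixation. A cell irradiated in G2 or mitosis can divide within two hours, despite the checkpoint, leaving two G1 daughters with inherited damage. Neither shams nor repeats reveal this.

Run sham and irradiated cultures, each with vehicle or nocodazole. Add the drug one hour before irradiation and keep it present until fixation. Start at 50 ng/mL, and find the lowest concentration at which shams accumulate mitoses without anaphases or telophases.

Keep EdU present throughout so you can discard early S cells, which have little CENP-F. Discard mitotic and 4N cells too. Score about 200 G1 nuclei per set in each of three experiments, then subtract each matching sham's positive fraction.

A response that vanishes under nocodazole probably came through division. One that persists supports G1 recruitment, and a partial drop suggests both. Confirm that irradiated S/G2 cells still form foci in the drug. Until then, report only that the cells were in G1 at fixation.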